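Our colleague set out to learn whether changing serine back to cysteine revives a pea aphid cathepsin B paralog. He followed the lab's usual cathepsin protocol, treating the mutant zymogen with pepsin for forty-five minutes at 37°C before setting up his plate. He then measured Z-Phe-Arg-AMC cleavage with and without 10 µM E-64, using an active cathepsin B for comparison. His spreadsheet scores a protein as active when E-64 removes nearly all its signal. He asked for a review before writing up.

Traces like these come from whatever enzyme survives activation and plate setup. A restored paralog can peak within minutes and then consume itself, so little may have reached his wells. Its remaining substitutions may also leave it poorly inhibited by E-64, causing the spreadsheet to reject real activity. Such behavior is sparsely documented, and he should check it directly.

He should rerun the mutant beside its identically prepared serine parent and a pepsin-only mock. Using immobilized pepsin at pH 4 and room temperature, he should sample unprocessed zymogen and several early times, stop with 10 µM pepstatin A, pellet the beads, and measure initial slopes straight away.

Rescue means repeatable cleavage that increases with processing and enzyme amount while both controls stay at background. Protein digestion in pepstatin should confirm it, and a gel must show surviving processed parent. An equally active parent points to contamination.

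He can then titrate E-64 from 0.01 to 100 µM, giving vehicle wells the same fifteen-minute wait. Neither resistance nor failed probe labeling would cancel the rescue.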